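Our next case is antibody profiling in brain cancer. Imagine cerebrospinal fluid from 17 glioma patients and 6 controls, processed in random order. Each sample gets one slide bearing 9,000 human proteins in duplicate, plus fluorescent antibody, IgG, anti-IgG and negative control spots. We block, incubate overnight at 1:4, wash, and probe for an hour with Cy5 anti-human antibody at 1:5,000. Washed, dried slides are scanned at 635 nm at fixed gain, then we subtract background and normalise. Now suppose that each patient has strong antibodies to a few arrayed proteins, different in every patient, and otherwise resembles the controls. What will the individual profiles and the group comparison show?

We would expect each patient's slide to show a few bright duplicate pairs against an otherwise ordinary background, with little separating the groups. Could uneven staining or scanning distort that picture? A slide with dim positive controls might read low throughout, but to create a group difference, such slides would have to fall mainly among patients or among controls, and the dimming would have to survive normalisation. We processed the samples in random order and scanned at fixed gain, and a slide-wide change in brightness is just what normalisation corrects. A strong spot also stands out from its neighbours on a somewhat dim slide.

So our expectation holds. Each patient shows a distinct handful of strong hits. For any one of those proteins, however, 16 of the 17 patients resemble the controls, so one outlier raises the mean and variance while barely moving the median. After correcting for 9,000 comparisons, we should find no consistent glioma signature, even though every patient has real, strong reactivities.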